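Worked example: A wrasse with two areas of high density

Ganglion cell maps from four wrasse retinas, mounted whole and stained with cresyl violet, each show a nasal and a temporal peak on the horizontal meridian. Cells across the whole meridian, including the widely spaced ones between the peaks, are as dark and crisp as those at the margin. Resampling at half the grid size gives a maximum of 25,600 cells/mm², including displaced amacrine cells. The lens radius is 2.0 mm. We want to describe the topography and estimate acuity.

Separate peaks need caution when the tissue between them is pale. Thick vitreous can remain attached along the central meridian and keep stain from the cells beneath it. A continuous streak may then look broken and too sparse, even though peripheral counts are normal.

In this wrasse, however, the meridian is stained as well as the margin. The cells between the peaks are plainly visible and lie far apart, which is how true low density looks. The arrangement also recurs in every retina. We therefore accept both peaks and use the existing counts.

First, estimate focal length as 2.55 times the lens radius, giving f = 5.1 mm. Next, find the angle subtended by one millimetre of retina, a = arctan(1/f), which is 11.1 degrees. For peak density D, acuity is √D/(2a), so we obtain 160/22.2, or about 7.2 cycles/degree.

This lies within the 4–27 cycles/degree typical of shallow reef fish. Report it as an anatomical estimate, since behavioural acuity is usually lower, and state that displaced amacrine cells were included.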